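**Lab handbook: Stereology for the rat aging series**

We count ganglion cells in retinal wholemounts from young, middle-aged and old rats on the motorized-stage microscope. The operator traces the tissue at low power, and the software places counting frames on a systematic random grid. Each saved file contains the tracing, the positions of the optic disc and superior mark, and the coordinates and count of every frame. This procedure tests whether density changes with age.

1. Do not compare the software's default summaries on their own. Random sampling represents only the tissue that reached the slide. Losing cell-poor margin during dissection raises estimated density and lowers estimated number, and that loss may differ with age.
2. Convert tracings and frame positions to distance from the disc and angle from superior, so that coordinates refer to matching anatomy.
3. Divide each tracing into narrow rings, remove the gaps made by relief cuts, and center each ring as a row ordered by angle. Move frames with their tissue, and keep folds and holes as missing. Unclosed cuts would needlessly reduce the overlap.
4. Overlay the tracings from all ages at the disc, and keep only territory present in every one. This step matters most, because it makes all animals contribute the same part of the retina.
5. Divide the summed counts of frames within that territory by their summed area. Use one value per rat, since frames are not independent animals.
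6. Present these values beside the default densities and traced areas. An age difference that shrinks after restriction suggests unequal coverage. Draw no conclusions about the excluded margin.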